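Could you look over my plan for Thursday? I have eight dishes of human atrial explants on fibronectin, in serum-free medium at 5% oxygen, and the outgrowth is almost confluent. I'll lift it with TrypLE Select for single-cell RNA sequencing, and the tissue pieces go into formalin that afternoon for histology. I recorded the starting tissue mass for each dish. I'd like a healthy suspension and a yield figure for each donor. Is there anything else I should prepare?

Your usual procedure will do. The concern with this combination of coating, enzyme and medium comes when explants stay in the dish to produce another crop. TrypLE may remove the fibronectin, leaving later cells with little to hold, which is why continuing serum-free cultures get a fresh coat. Your tissue goes into formalin the same day. Nothing has to grow on that plastic again, so recoating would serve no purpose.

On Thursday, aspirate the medium and wash with saline lacking calcium and magnesium. Add 1× TrypLE Select at 37°C and check under the microscope, stopping when the outgrowth releases, within about seven or eight minutes. Dilute the enzyme and draw off the cells, leaving the fragments behind. Rinse gently and pool that rinse with the suspension, then fix the tissue.

Pellet the cells, resuspend them in the buffer your sequencing facility specifies, strain out clumps and count with a viability stain. For each donor, divide total viable cells by starting tissue mass in milligrams, and report that as the yield from a single harvest.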